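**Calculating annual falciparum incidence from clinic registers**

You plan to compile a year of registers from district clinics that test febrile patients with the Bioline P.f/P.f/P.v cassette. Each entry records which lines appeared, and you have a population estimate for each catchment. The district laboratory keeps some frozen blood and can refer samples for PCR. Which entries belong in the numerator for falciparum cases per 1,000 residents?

**Problem.** Adding up every entry with a P.f line can overstate incidence. On this cassette, some *Plasmodium malariae* and *P. ovale* infections show the falciparum pLDH line (T2) and no other test line. Falciparum usually shows the HRP2 line (T1), but it can also give T2 alone. A note saying "strong positive" does not help, because malariae can produce a dark line.

**Procedure.**

1. Separate out the T2-only entries before you add anything up. As a first measure, code them "malaria positive, species unresolved" and hold them outside the numerator. Count other patterns as usual.
2. Resolve those entries by expert microscopy or PCR covering falciparum, vivax, malariae and ovale, and restore the confirmed falciparum cases. Put most of your effort here. Recoding has not been shown to improve estimates, and without follow-up it would lose real cases wherever hrp2/3 deletions are common.
3. Check the district's kit lots, since laboratories differ in what they find. From records or frozen blood, tabulate the lines for about ten PCR-confirmed single-species malariae or ovale infections, selected without regard to their rapid test results. Include falciparum and uninfected controls, which must read correctly.
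4. If any malariae or ovale sample gives T2 alone, continue confirming case by case. If none does, as many as about 30% of such infections could still react, so accept the pattern as falciparum only after PCR has confirmed that species in a series of local T2-only cases.
5. Remind clinics to treat these patients promptly with a regimen covering falciparum. Deletion testing or ovale relapse prevention follows once the species is known.

Divide the falciparum count by the population and multiply by 1,000. Publish that rate with the number of still unresolved cases in its own column.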